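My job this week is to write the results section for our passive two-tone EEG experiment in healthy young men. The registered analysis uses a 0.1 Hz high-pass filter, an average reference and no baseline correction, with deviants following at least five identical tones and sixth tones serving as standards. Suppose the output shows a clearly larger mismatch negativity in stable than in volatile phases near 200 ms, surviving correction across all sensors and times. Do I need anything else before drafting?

That pairing of pipeline and trial rule makes me pause, so I should recall exactly what goes wrong with it. Five repetitions can deliver a strong overall mismatch response while failing to pick up the stable–volatile difference. If I were looking at a null interaction, I couldn't lean on the main effect to defend it. And if I were planning this comparison afresh, I would register a minimum of two identical preceding tones, with standards thinned to the deviant count at each run length.

But in the output I'm supposing, the interaction is there, under the registered rule and after full correction. The weakness is a tendency to miss that difference on some occasions, and on this occasion it has been found. Nothing about that weakness makes a detection suspect or calls for relabelling the trials.

So I need only the ordinary things: the trial definitions, the preprocessing, the retained counts per phase, the interaction estimate with its confidence interval, and the corrected test. I'll report the analysis as registered.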